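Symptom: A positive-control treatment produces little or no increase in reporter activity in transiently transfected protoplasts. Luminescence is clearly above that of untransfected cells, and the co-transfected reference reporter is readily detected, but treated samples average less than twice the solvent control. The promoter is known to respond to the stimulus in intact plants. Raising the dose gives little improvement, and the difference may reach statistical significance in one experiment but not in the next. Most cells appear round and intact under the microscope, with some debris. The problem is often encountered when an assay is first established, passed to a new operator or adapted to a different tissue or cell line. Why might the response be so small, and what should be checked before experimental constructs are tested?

Most likely, the cells are stressed, which raises basal activity or blunts induction even when they look intact. Compare normalized solvent controls with a minimal-promoter construct: high values suggest prior activation or accumulated reporter, while low values suggest poor responsiveness. Check the following in order.

1. Use young, unstressed plants or actively growing cultures, shorten digestion and PEG exposure, and aim for over 80% viability with fluorescein diacetate.
2. Wash out hormones carried over from the medium.
3. Compare rests of 4, 6 and 8 hours between transfection and treatment with overnight. Reporter made during a long rest may mask induction in responsive cells.
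4. Run a 1 to 24 hour time course with fresh stimulus.
5. Titrate reporter DNA downward, and confirm that treatment leaves the reference unchanged.

If induction stays weak, check responsiveness by qPCR of an endogenous target, then try another tissue or co-express a potentially limiting receptor or transcription factor. Require consistent induction in three independent preparations before testing constructs.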